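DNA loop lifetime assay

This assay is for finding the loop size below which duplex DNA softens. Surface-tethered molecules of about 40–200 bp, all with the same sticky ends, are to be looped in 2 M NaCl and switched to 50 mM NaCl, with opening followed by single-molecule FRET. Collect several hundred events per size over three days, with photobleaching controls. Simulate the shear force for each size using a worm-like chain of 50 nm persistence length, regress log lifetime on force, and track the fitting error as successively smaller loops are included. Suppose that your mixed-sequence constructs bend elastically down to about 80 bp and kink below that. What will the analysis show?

I'm using the linker as a force gauge: if shear accelerates opening exponentially, log lifetime should fall linearly with the true force. The simulation supplies that force while the DNA remains elastic. Once a kink relieves the stress, it will overestimate the force, and loops will outlive the prediction.

I first wonder whether there is enough range to see this. A rough elastic estimate gives about half a piconewton at 200 bp, 3 pN at 80 bp and 10 pN at 40 bp. If the distance to the linker's transition state is around a nanometre, lifetime changes roughly twofold across the elastic range. Several hundred events give about 5% counting precision, enough to define that slope. If kinking holds the force near its 80 bp value, the smallest loops would last several times longer than predicted, which is easily resolved.

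Could helical phase disguise the break? The alignment of the ends changes every 10.5 bp or so, which matters greatly for closure. Here I measure opening, and the nicked junctions can release much of the twist. Any remaining modulation would have to rival a severalfold deviation to hide it, so I expect some scatter around a recognizable trend.

My last concern is that the cumulative regression can absorb the first deviations by tilting its line. Just below 80 bp, the force relief is small and kinks may be intermittent, so the error could rise a size step or two late. I would locate the onset by also plotting residuals against a line fitted only to the larger loops.

I expect a linear decline in log lifetime, with low, fairly steady fitting error, down to about 80 bp. Below that, lifetimes should level off or lie increasingly above the line, and the error should climb. The analysis should therefore recover softening at approximately 80 bp, or slightly below.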